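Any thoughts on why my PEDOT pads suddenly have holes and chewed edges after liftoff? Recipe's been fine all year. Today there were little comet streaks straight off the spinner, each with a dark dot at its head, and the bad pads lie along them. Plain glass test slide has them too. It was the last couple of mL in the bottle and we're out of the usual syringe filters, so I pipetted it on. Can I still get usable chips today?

Yes, you can probably get good chips today. This is almost certainly PEDOT aggregates or dried flakes from the unfiltered end of the bottle. Each dark dot is a particle that disrupts the flow and leaves a thin streak, which then tears during liftoff. The streaks on plain glass rule out your resist and liftoff as the source.

The best fix is to borrow a filter, ideally with a fresh bottle too. A 0.45 µm hydrophilic PVDF, PES or cellulose acetate filter will do, and most biology labs have one. Avoid hydrophobic PTFE, which won't wet with an aqueous dispersion. Mix in your usual additives, filter into a clean vial and discard the first few drops. If it clogs, change it rather than forcing it, or put a 1 to 5 µm filter ahead of it.

If there are no filters anywhere, centrifuge what's left at a few thousand g for 5 to 10 minutes and take only the top two thirds with a clean tip. Don't shake it afterwards or touch the crust on the bottle neck. I wouldn't rely on sonication, since dried PEDOT redisperses poorly.

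Before committing chips, spin another clean slide and inspect it under a lamp at a low angle. If the comets have gone, bake it and compare thickness and sheet resistance with your usual values, because the dregs may have changed concentration and clearing them removes some solids. If those match, run one chip through liftoff, then the rest. If comets persist after filtering, try freshly cleaned glass and a new tip to exclude dust, then give up on that bottle.

Any streaked chips that haven't been baked may be recoverable: rinse off the PEDOT with deionised water, check the resist and recoat. Baked, crosslinked films are much harder to strip, so just keep the chips whose pads lie clear of the streaks and pass your usual electrical check.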